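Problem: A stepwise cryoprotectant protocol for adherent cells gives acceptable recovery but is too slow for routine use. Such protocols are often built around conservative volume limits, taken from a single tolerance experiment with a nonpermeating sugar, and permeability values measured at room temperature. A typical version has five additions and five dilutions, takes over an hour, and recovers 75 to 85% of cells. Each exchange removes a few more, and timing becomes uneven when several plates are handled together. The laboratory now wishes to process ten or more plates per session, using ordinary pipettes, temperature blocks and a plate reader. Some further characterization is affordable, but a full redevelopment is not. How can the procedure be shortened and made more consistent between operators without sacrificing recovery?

Aim for two or three additions and two dilutions, since the volume limits are probably too cautious and fewer exchanges lose fewer cells.

1. Retest shrinking and swelling limits at realistic exposure times, using next-day resazurin and handling-only controls. Compare sucrose and NaCl at matched, measured osmolalities, since sucrose can be harsher on endothelial monolayers. That may not hold for your cells, so check, and choose a limit both support.
2. Measure permeability by calcein quenching at room temperature and 37 °C, then model steps within those limits.
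3. Load dilute cryoprotectant in hypotonic buffer, so cells start swollen. Run this step and late washes warm, keeping concentrated steps brief and cool.
4. Wash out with 0.3 to 0.5 M sucrose, then medium.
5. Use multichannel pipettes, prefilled reservoirs, fixed residual volumes and staggered starts.

Compare both protocols across ten plates and two operators, allowing 30 seconds of timing error. If recovery falls, restore one dilution first.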